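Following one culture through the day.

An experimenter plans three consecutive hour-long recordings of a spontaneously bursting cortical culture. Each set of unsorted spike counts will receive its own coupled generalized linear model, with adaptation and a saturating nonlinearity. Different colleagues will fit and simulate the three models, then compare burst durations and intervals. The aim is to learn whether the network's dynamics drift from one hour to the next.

Each simulated burst grows from random counts that the model feeds back to itself, so its length reflects the sampler as well as the parameters. Negative-binomial fluctuations break off bursts in these models. A colleague who runs such a fit with Poisson counts will obtain frequent, lengthened bursts, and one who refits under Poisson will obtain very sparse bursting. Either could be mistaken for drift in the culture. Fit and simulate all three hours with negative-binomial counts, and require every model file to carry its sampler and shape parameter r.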